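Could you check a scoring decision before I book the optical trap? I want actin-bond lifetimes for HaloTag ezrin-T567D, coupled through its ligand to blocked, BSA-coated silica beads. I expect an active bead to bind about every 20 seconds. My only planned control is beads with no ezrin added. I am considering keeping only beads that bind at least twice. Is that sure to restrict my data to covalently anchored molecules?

Blocked beads exposed to this fusion can give one binding event even when they have no coupling ligand. Accepting every binder can therefore admit beads without anchored ezrin. The observation was a passing one, and its cause and frequency are unsettled.

But no, your rule is not sure to work. It fails if uncoupled protein also binds repeatedly, and it has not been shown to improve lifetimes. Your ezrin-free control tests only the blocked surface.

Make ligand-free beads and give them the same blocking, full fusion protein and washes as the coupled batch. Before excluding anything, scan 50 to 100 of each. If repeaters do bind every 20 seconds, keep testing for about 200 seconds after each first event.

If ligand-free beads repeat, try better washing or blocking first. If they are silent and coupled beads rarely bind just once, keep the usual analysis and give an upper bound on background. If they bind once while coupled beads repeat, adopt your rule, report single-event beads separately, and give lifetimes with and without them.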